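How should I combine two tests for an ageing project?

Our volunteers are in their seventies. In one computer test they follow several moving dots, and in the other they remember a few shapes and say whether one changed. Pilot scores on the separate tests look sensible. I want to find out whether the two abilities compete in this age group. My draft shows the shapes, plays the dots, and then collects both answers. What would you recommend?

Best answer: Make the two tests begin and end together, and collect one answer. In your draft, the shapes must outlast the entire tracking task, which volunteers may favour. Memory can then absorb the loss while tracking looks untouched, even with matched difficulty and tracking answered first. The first answer can also disrupt the second.

1. Calibrate dot speed and shape count for each person, since spare capacity hides costs. Per task, run about 50 widely spaced trials and 50 near threshold. Aim for 70% correct, which practice should lift to about 75%.
2. Display the shapes alongside ten black dots, five ringed, for about 1.2 seconds. Pilot whether your volunteers need longer.
3. Remove the rings, replace the shapes with stationary white placeholders, and move the dots for several seconds. Keep everything at least 2.5 degrees apart.
4. Stop the dots and present both probes at once. Ring one dot, a target half the time, and restore the shapes, with one changed half the time.
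5. Only now reveal which randomly selected question to answer.
6. Run single-task blocks with identical displays, saying which set to ignore. Gather roughly 250 responses per task in each of the single and dual conditions.
7. Fit each person's logistic regression with task, load and their interaction. Each cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. A cost of 0.6 means falling from 75% to 62%.

Confirm that baselines stay below ceiling and that individuals match the group's direction. If just one task suffers, examine timing and priority before claiming independence.

Support for this design is thin and concerns colours, so pilot it with shapes. Mutual costs may also arise during encoding. If storage alone interests you, separate encoding periods are useful, but unharmed tracking then tells you little.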